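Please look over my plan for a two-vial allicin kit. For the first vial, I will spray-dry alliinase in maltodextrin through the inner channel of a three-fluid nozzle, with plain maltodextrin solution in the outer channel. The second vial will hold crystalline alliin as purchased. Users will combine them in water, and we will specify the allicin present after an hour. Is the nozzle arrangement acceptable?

It is, and you can leave the enzyme where you have it.

An inner enzyme feed becomes a liability when alliin is sprayed around it at the same time. With maltodextrin and equal flows, that powder ends up short of usable substrate and releases over a fifth less allicin than one made with the feeds reversed. In your kit, the alliin goes from the supplier's bottle into its own vial. It never enters the dryer, so none can be lost there.

Your drying step only has to preserve alliinase, which maltodextrin does well under mild conditions. Use a 3% w/w carrier solution in both channels at 2.5 mL/min each. Set the incoming air to 120 °C and keep the exhaust from exceeding 50 °C.

Fill the vials to give about a tenth as much enzyme as substrate by weight. For example, pair 20 mg of alliin with powder containing 2 mg of alliinase, for a maximum of 9.2 mg of allicin. Cap both vials against moisture, and proceed with alliinase in the inner channel.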